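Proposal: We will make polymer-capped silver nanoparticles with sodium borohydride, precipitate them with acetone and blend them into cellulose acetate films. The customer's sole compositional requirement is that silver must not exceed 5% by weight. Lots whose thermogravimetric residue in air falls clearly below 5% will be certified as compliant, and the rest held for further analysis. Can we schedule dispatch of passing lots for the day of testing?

Review: An undifferentiated weight stands in for one substance here, and such totals run high when anything else contributes. Sludge tests likewise overstate biodegradation by counting all carbon lost from solution, probably including fragments that merely stick to solids. In these films, acetone may have brought down sodium borate with the particles, and it would survive the furnace. Anyone dosing silver from that residue would deliver too little.

This proposal, however, certifies only a maximum. Borate makes the residue an upper bound on silver, and if the bound is below 5%, so is the silver. The salt cannot cause a false pass. I support same-day dispatch on the residue measurement as written.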